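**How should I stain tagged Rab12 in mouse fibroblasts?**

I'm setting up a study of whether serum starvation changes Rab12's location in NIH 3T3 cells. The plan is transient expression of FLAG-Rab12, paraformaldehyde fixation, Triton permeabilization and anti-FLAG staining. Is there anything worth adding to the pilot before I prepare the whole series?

Paraformaldehyde preserves soluble protein along with whatever is attached to membranes, and your antibody sees both. In transfected HeLa cells, HA-tagged Rab12 appears diffuse after ordinary fixation, with cytosolic protein probably covering up a Golgi pool. A digitonin wash beforehand produces a Golgi pattern, though agreement between labs is incomplete. Your FLAG construct in fibroblasts may behave similarly.

Add one coverslip to find out. While the cells are alive, rinse it twice with 20 mM HEPES (pH 7.2), 2 mM magnesium acetate and 110 mM potassium acetate. Supplement that solution with 40 µg/mL digitonin for a 5-minute incubation on ice. Wash thoroughly, fix, and stain for FLAG and a Golgi marker. The order is crucial, since your Triton step comes after the soluble protein has been crosslinked.

Run soluble GFP to see that the cytosol leaves, and untransfected cells to reveal nonspecific staining.

Look at the pilot before changing the series. If ordinary fixation already resolves membranes, stay with it. If only extraction does, carry both preparations forward and confirm the location by live imaging or endogenous staining.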